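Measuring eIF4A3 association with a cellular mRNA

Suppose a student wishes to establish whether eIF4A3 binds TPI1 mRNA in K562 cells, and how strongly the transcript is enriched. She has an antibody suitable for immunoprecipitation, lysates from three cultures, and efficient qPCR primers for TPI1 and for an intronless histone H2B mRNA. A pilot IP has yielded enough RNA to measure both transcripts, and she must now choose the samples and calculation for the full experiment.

Every transcript needs its own background measurement. Divide each lysate equally between anti-eIF4A3 and the same mass of matched IgG, after reserving an input. With identical handling, TPI1 enrichment is 2^(Cq_IgG − Cq_eIF4A3), using the TPI1 amplicon for both values.

H2B is a tempting baseline because it is never spliced. However, eIF4A3 and Casc3 bind weakly to intronless mRNAs as a class, and a reference enriched twofold would halve the answer. This binding is not seen with every transcript or in every laboratory. Regard H2B as unbound only after showing that its recovery resembles IgG and is unchanged by depleting eIF4A3.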